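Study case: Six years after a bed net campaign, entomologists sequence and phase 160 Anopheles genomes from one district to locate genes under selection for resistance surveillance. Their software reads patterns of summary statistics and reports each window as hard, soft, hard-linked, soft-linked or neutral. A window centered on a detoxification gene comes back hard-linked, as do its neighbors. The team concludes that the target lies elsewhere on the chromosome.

**1. Does the call clear this gene?**

It does not, because the favored allele may not have fixed. Software trained solely on completed sweeps usually reports a centered partial hard sweep as linked and only occasionally as soft, probably because its haplotypes resemble a completed sweep's flank.

**2. What should the team change?**

Above all, they should add partial hard, partial soft and two matching linked classes. Each of the nine takes about 2,000 simulations with local demography, masks and mispolarization. Selection falls centrally among 11 subwindows, or in a random flank for linked classes. Partial sweeps finish uniformly within 0.20–0.99, and soft sweeps start no higher than 0.20. A convolutional network then learns from diversity, spectrum, linkage, iHS and SAFE summaries, normalized across subwindows with related rows together.

**3. What improvement is likely, and how can they verify it?**

Roughly three quarters of partial hard sweeps should be recognized, with the original classes little changed. Results differ among labs, so they should compare five-class and nine-class confusion matrices on unseen simulations, separating type and position.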